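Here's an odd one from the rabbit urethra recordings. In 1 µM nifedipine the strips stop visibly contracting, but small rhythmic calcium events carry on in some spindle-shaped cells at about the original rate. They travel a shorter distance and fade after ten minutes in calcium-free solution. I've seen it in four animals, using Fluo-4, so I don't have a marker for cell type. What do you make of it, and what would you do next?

My best bet is interstitial cells of Cajal, the proposed urethral pacemakers. In rabbit, their oscillations depend on store release, sustained by non-L-type calcium entry. The shorter spread could reflect lost L-type amplification, though smooth muscle store release remains possible.

I would go in this order:

- Identify the cells by fixing imaged strips, with landmarks for realignment, and staining for Kit, vimentin and smooth muscle myosin. Kit-positive, myosin-negative spindles would fit. If Kit stains poorly, try ANO1.
- Exclude incomplete block with 10 µM nifedipine, protected from light.
- Test store dependence with 10 to 20 µM cyclopiazonic acid, which should stop the events.
- Probe reverse sodium/calcium exchange with 1 µM SEA0400, which should slow them.

Also restore calcium after the calcium-free period, since recovery rules out bleaching or dye loss.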